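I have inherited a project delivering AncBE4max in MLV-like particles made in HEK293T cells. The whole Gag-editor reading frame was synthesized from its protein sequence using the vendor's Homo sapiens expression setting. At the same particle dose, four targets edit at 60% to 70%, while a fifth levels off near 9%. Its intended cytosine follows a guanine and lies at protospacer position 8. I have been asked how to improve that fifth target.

Weak editing from these particles makes me think about where the Gag DNA came from. When a fusion retains the native viral coding sequence, human producers can make too little of it, and a good editor looks feeble. Here the entire reading frame was designed for human expression, Gag included. There is no native Gag sequence in the fusion to replace. Four strong targets also show that this formulation delivers useful amounts of editor, so I will do ordinary troubleshooting of the target.

The likely explanation is the substrate. The APOBEC1 deaminase in AncBE4max disfavors a cytosine preceded by guanine, and position 8 is at the edge of its usual window.

First, I will verify the guide plasmid and sequence the locus in our recipient cells, in case there is a mismatch or an altered PAM.

Second, I will reopen the reads and score neighboring cytosines, other substitutions and indels. Efficient conversion of a nearby cytosine would show that the editor binds well and disfavors my base. Frequent C-to-G or C-to-A products would draw my attention to uracil excision.

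Third, I will look for another guide that places the cytosine around position 5 or 6, checking which bystanders would enter the window. If no suitable PAM exists, I will consider a Cas9 variant with different PAM requirements.

Fourth, if repositioning is impossible or insufficient, I will try a deaminase that better tolerates a preceding guanine, such as evoAPOBEC1.

Finally, I will produce the candidates alongside the present version, normalize them by p30, and run replicate dose curves. Untreated cells will give the background, and one of the strong targets will serve as a positive control. I will choose the combination giving the most intended product with acceptable bystander editing, and report its formulation and dose. The Gag segment and helper can stay as they are.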